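Dear student,

Would you trust a bone implant material because it spared red blood cells for an hour? Some reactive ceramics pass that customary test, then destroy many cells by the next day, possibly through gradual changes in the surrounding liquid. A short observation cannot separate a slowly developing effect from none at all. Now consider your project.

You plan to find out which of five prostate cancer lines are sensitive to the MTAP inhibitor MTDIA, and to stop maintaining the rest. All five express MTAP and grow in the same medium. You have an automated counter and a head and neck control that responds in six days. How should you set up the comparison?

The handiest deadline is the one that comes with your fastest-known responder. Adopt it, and day 6 becomes your one-hour blood test, with undisturbed growth offering the same false assurance as intact red cells. You could throw out the very lines you want.

The ceramics cannot tell us how long to wait, but experience with prostate cells can. A line showing nothing at six days may have a nanomolar IC50 at twelve, perhaps because raising MTAP buys it time. Set up a broad dose series from 1 nM, crossed with 0, 10 and 20 µM methylthioadenosine, and keep matching inhibitor-free controls. Renew everything every 48 hours. Count on days 4, 8 and 12, moving cells into larger vessels as you go, and carry on if the IC50 hasn't settled. Retire only the lines that remain flat to the end.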